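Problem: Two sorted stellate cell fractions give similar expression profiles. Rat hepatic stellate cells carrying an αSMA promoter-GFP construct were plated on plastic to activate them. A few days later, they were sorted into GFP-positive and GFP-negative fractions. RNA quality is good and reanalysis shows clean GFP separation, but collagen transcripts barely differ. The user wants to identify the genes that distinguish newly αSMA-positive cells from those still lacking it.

Possible cause: A promoter reporter can trail its protein by days during activation. Green cells may be genuine while most αSMA-positive cells remain dark, so both tubes contain activated cells. Clean GFP reanalysis only shows that the sorter worked, and tighter gates will not help. The evidence for this mismatch is limited and comes from injured mouse heart, where it largely disappears by about ten days. Your construct may have no lag, so test it.

Remedy:

1. Repeat the culture and co-stain GFP and intracellular αSMA at the exact sorting time. Gate on stellate cells, excluding immune, endothelial and vascular smooth muscle cells. Set thresholds with activated cells lacking the construct, fluorescence-minus-one controls and quiescent cells, all handled identically.

2. Record sensitivity, s, the proportion of αSMA-positive cells that are green, and purity, v, the proportion of green cells that contain αSMA. High purity alone does not validate the negative tube.

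3. With p as the αSMA-positive proportion of all gated cells, calculate negative-tube contamination as c = p(1 − s) / (1 − ps/v). Do this even when sensitivity is good, because contamination climbs as more of the culture activates.

4. If s and v exceed the suggested 90% and c is under 10%, keep sorting on GFP and seek another explanation. Otherwise, validate a later day, accepting a later stage of activation.

5. If the early stage is essential, sort by antibody. Add fixable viability dye and surface stains, fix and permeabilize in RNA-preserving conditions, and stain αSMA with RNase inhibitors. Collect stained and unstained cells, removing green cells from the negative group. Confirm that usable RNA survives, and choose extraction and library methods suited to fixed material.

6. If early cells must remain alive, label the groups as reporter-positive and mixed.

7. Assay αSMA protein and Acta2 RNA in the new fractions before sequencing, paying most attention to the negative one.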